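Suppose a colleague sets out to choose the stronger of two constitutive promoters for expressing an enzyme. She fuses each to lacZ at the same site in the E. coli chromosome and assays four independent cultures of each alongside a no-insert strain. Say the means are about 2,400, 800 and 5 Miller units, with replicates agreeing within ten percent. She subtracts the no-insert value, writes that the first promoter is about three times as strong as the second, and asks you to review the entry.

Compare the size of the signals with the size of the background first. Her weaker fusion reads 800 Miller units against a control of 5, so the no-insert strain is an adequate baseline and her analysis is sound.

The choice of baseline becomes important when a fusion reads close to that control. In a chromosomal lacZ reporter in E. coli, a fragment with its promoter inactivated can give roughly half the no-insert reading, so subtracting the no-insert value can wipe out a real signal of a few units. A fragment in that range has to be judged against its own −10 point mutant.

Neither of hers is anywhere near that range. With the subtraction, the ratio is 2,395 divided by 795, or 3.01. With no subtraction at all, it is 3.00. That change is far smaller than the scatter among her cultures and has no bearing on which promoter wins.

Approve the entry as written. The first promoter is about three times as strong, and she can go ahead with it.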